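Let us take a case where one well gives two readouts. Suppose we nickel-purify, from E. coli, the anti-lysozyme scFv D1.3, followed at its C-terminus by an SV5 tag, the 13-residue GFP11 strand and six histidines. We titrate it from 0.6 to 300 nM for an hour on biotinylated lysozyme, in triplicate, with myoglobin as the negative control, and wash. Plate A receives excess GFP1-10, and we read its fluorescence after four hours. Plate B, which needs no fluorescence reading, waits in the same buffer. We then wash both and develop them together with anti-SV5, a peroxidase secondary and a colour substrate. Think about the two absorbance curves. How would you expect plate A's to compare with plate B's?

Let's start with what GFP1-10 builds. We add about 25 kDa next to SV5, which could crowd anti-SV5 or the antigen. But the barrel sits on a C-terminal tail, away from the binding loops, and SV5 is a linear epitope outside the strand that gets buried. To shift the curve much, we would need most tags to be masked, whereas this flexible arrangement should cost little signal.

Next we have the buffer. Four hours without free scFv allows dissociation, and the next wash removes whatever has let go. That loss could be substantial, but plate B has the same wait and washes. We would need plate A to lose scFv faster, for example if the GFP1-10 carried hen lysozyme from cell lysis, but nothing here suggests that. Meanwhile, the brief fluorescence read should do no harm, free GFP1-10 washes away, and bound GFP is far too scarce to add measurable absorbance.

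So we expect the two curves to overlap closely, rising with scFv concentration to similar maxima with similar midpoints, while myoglobin stays near background. Both may be weaker than an immediately developed ELISA, but complementation should make little difference between them.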